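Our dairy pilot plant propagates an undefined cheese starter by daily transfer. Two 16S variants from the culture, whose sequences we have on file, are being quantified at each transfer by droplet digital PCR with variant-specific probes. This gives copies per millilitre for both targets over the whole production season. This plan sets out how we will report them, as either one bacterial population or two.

Covariation will only flag the targets as candidates. Even with absolute quantification, cross-feeding species can keep an unchanging ratio with serially independent errors, while strain succession can give copies sharing a chromosome an autocorrelated ratio.

We will classify both sequences and query whole genomes of those taxa and their relatives. Close tracking plus exact hits at separate loci within one genome will mean one population, possibly of several strains. Good hits to different taxa with poor reciprocal hits will mean two, whatever the ratio does. Otherwise we will report both readings until isolates are sequenced.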